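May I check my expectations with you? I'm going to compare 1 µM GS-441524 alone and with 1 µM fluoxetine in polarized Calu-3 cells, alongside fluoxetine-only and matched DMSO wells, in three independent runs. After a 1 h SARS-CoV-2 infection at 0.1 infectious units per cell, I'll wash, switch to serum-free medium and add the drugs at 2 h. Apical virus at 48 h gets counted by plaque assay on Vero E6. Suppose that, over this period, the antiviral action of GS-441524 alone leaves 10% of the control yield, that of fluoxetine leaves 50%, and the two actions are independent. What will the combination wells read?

If the two actions are independent, the surviving fractions multiply, so fluoxetine should halve whatever GS-441524 leaves. That gives 0.10 × 0.50 = 0.05. The remaining question is whether your assay would report that faithfully.

One possibility is a floor from leftover inoculum, which would matter most in the combination wells. To distort the reading, it would have to reach a percent or so of the control yield. You start at only 0.1 infectious units per cell and wash, and the remainder loses infectivity over two days at 37 °C while the controls produce far more virus than you added. Any floor should lie well below 5%.

Another is that drug carried over in the apical sample could suppress plaques on the Vero E6 cells, making the treated yields look too low. However, countable plaques will probably require dilutions of a hundredfold or more, even for the combination. That takes each drug to roughly 10 nM or less, with further dilution under the overlay, which is too little to matter.

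Serum-free medium does leave more fluoxetine unbound, so I also considered toxicity. At 1 µM it is still well below the concentrations that usually damage cultured cells, roughly 10 µM and upward, and your fluoxetine-only wells have the same exposure. There is little reason to expect cell loss peculiar to the combination.

You should expect the combination wells to read about 5% of the DMSO control, which is 95% inhibition, or a 20-fold (1.3 log10) reduction. For example, a control titre of 1 × 10^6 PFU/mL would give about 1 × 10^5 with GS-441524, 5 × 10^5 with fluoxetine and 5 × 10^4 with both. That twofold improvement over GS-441524 alone is exactly what Bliss independence predicts, with a synergy score of zero.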